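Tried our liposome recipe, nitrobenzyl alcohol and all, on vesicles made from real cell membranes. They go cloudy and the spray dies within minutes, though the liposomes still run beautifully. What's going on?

Most likely the nitrobenzyl alcohol is aggregating your vesicles, and the clumps are blocking the emitter. It partitions into bilayers and can destabilise proteins, so crowded cell membranes may precipitate at a dose that liposomes tolerate.

Try replacing it with 5% (v/v) plain glycerol. Although normally removed before native MS, glycerol stabilises membranes and supercharges mildly. That is probably enough because cell membranes have far less lipid to disperse, roughly 30 to 50 lipids per protein against up to 1,000 in liposomes.

To check, put the vesicles in ammonium acetate with nitrobenzyl alcohol, with glycerol and with neither, alongside buffer with nitrobenzyl alcohol alone. Watch for 15 minutes, then spray the clear vesicle samples at identical settings and inspect the tips under a microscope.

1. If only the vesicles with nitrobenzyl alcohol cloud, drop it. If you later need it, stay below your current dose, at 0.1% by volume or less. Dissolve it in buffer first, since neat droplets give very high local concentrations, and mix each aliquot just before loading. If buffer with additive also clouds, you have undissolved droplets and need a weaker stock.

2. If the vesicles cloud without additive, suspect the buffer exchange or concentration. Use 200 to 500 mM ammonium acetate at pH 7 to 7.5, keep them cold, and try a threefold to fivefold dilution. Washing the membranes with high salt and about 1 mM EDTA before exchange removes peripheral proteins and divalent ions that bridge vesicles. Omit the EDTA if your target needs bound metal.

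3. If the additive-free sample looks clear but still blocks, large fragments or DNA are probably responsible. Treat with nuclease and magnesium before washing, sonicate in short pulses on ice (or use nitrogen cavitation to avoid heating), and spin at about 10,000 g for 5 to 10 minutes. Aim for vesicles of 100 to 200 nm and try a slightly wider tip.

For the next attempt, I'd use washed, freshly made and clarified vesicles at about 300 μg/mL protein in 500 mM ammonium acetate with 5% glycerol. That is a starting point for bacterial membranes, so adjust it for yours by spray lifetime and the number of resolved complexes. Don't rely on spinning a cloudy sample clear, because your protein may leave with the pellet. Compare pellet and supernatant on a gel to find out.

If no dose gives both stable spray and useful signal, leave additives out and raise the source activation, since very protein-rich membranes may need no supercharging.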